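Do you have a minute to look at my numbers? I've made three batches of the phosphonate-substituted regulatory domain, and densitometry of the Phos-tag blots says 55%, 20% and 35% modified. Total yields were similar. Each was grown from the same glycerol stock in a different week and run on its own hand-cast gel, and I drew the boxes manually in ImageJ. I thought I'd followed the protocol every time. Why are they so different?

My first suspect is the measurement. With separate gels, transfers and hand-drawn boxes, you can't yet tell whether the batches differ at all.

Run all three in duplicate on one fresh Phos-tag gel, at two loadings, beside an unmodified control. Stain with Coomassie to take transfer and antibody effects out, then integrate whole-lane profiles using one baseline rule. If the numbers converge, it was the assay.

- Uneven transfer is likeliest, because Phos-tag holds back modified protein. If you need blots, wash three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without, and transfer the whole gel.
- Box placement and saturation could add a lot. The phosphonate band can run well above phosphoserine and broaden on longer runs, so tight boxes undercount it. Reanalyzing unsaturated originals is a check you can do today. If the band is diffuse, shorten the run and keep that time for every gel.
- Real variation is possible if the spread survives on one gel. These multi-plasmid strains can be unstable from glycerol stocks, and natural amino acids can fill the site, so similar yields don't guarantee similar incorporation. Use fresh transformants, all antibiotics, and matched medium and induction density.

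Include a lambda phosphatase-treated sample of each, since contaminating phosphoserine collapses while the phosphonate stays shifted. If things remain unclear, get intact masses, remembering that those two forms differ by only 2 Da. Keep all three batches until you know.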